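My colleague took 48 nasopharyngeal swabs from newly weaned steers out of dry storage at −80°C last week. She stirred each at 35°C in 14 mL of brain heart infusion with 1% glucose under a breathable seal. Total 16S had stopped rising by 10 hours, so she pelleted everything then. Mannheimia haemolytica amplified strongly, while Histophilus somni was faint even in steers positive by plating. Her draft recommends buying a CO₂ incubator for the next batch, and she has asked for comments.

The purchase is premature, because the harvest was probably too early for *H. somni*. Despite its reputation in pure culture, it can multiply from frozen swabs in this aerated broth. Its peak tends to come near 14 hours, long after *M. haemolytica* settles at about 8. The 16S plateau reflects the majority of the community and says little about a scarce late grower, whose signal may still rise severalfold.

She should repeat the same incubation with spare swabs from plate-positive and plate-negative steers, taking 1 mL pellets at 0, 8, 10, 12, 14 and 16 hours. Each pellet needs species-specific and 16S qPCR on equal amounts of DNA. She should then chart each species by plating status, because the many negative steers could mask a rise in the few positives. The right harvest is where both targets are jointly highest in positives and distinguishable from negatives.

Support for 14 hours is slim, so this check is necessary. Meanwhile, the draft should describe the faint results as inconclusive.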